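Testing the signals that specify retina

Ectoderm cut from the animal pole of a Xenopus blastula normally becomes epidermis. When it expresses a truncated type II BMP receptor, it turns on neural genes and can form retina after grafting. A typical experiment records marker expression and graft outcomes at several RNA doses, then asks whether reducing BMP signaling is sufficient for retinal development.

Answering requires blots for both phospho-Smad1/5/8 and phospho-Smad2 at every dose. Even incomplete BMP blockade by this receptor can suppress Activin/Nodal signaling, and the two effects together promote retina. Use the most inhibitory dose that keeps phospho-Smad2 within the untreated range. Where none exists, change reagents or report dual inhibition. Published results are mixed, so verify the overlap locally.

The retinal benefit may not transfer, because sustained dual blockade can reduce eye-field expression in adherent human embryonic stem cells. Outside frog caps, compare outcomes with and without Activin/Nodal inhibition first.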